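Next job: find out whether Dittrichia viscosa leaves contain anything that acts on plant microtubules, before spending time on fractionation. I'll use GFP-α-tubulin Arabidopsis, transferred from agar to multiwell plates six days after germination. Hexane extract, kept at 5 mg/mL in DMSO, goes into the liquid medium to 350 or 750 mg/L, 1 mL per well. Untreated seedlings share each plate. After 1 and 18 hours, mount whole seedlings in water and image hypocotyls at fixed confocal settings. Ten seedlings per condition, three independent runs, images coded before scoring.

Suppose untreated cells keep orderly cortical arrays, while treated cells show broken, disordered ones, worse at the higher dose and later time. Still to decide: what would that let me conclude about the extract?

Let's start by writing down everything that differs between a treated well and an untreated one. We have the extract, but also the DMSO that carries it. The stock is 5 mg/mL, or 5,000 mg/L, so reaching 350 mg/L takes 70 µL per 1 mL well, and 750 mg/L takes 150 µL. That gives us 7% and 15% DMSO, compared with none in the controls.

Is that enough to matter? At the usual 0.1 to 0.5%, we would hardly worry. Here we have roughly 1 and 2 M solvent. DMSO enters cells readily, so the initial osmotic shock will ease, but these concentrations also disturb membranes and alter tubulin assembly. Over 18 hours we should expect substantial injury, particularly at 15%, and injured cells lose their orderly cortical arrays. The dose response can't help us, because solvent rises in exact proportion to extract, and solvent damage would also worsen with time.

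We might hope that mounting stress cancels, since every seedling goes into water. However, only the treated ones are loaded with DMSO, so only they experience a large, sudden inward pull of water just before imaging. That could add damage even at the one-hour point.

So we couldn't conclude that the extract contains anything acting on microtubules. The solvent alone could well produce the whole pattern, although a real activity might be hidden underneath. Adding 7% and 15% DMSO controls would expose this, but would probably leave too much damage to read an extract effect against. Before fractionating, we should make a stock of 150 mg/mL, if it dissolves, giving 0.5% DMSO at the top dose, or else test lower doses. We then match DMSO in every well, mount in the same medium, and include oryzalin and a viability stain. Disrupted arrays in living cells, with intact vehicle controls, would justify fractionation.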